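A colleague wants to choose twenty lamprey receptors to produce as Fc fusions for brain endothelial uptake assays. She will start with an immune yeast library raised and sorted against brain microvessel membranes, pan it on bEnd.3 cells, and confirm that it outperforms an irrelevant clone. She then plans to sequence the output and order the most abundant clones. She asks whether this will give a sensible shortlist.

The shortlist depends on what the panning rewards. This kind of library can begin with roughly threefold greater recovery on decellularized matrix than on cells. Neither abundance nor the irrelevant clone distinguishes those targets, so she risks making fusions that never engage a cell surface.

She should deplete on bEnd.3 matrix in each round, from the outset. This hasn't been tested against direct panning, but it addresses a known preference.

To prepare matrix, she should give roughly 90% confluent cultures 5% dextran sulfate (about 500 kDa) for 4–6 days, decellularize without enzymes, and confirm retention. At 4°C, she should block matrix and ordinary confluent cells for 30 minutes with 1% BSA in PBS. Induced yeast, at 0.85 × 10⁶ per cm², rock on matrix for two hours. Those collected in two washes go directly onto cells for two hours, followed by three washes and recovery.

She should follow the fraction recovered on both substrates every round, and draw her twenty candidates from a pool that clearly favors cells.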